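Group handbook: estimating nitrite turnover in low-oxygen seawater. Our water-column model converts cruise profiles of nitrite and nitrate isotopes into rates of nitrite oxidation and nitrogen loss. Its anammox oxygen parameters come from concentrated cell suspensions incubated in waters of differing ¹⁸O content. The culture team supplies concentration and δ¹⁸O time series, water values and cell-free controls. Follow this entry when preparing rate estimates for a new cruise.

1. Compare nitrite labelling in live and cell-free bottles. When cells drive rapid oxygen exchange with water, the label can magnify model errors that then pass into the isotope effects and the cruise rates. With negligible exchange, this matters less.

2. Require about four waters in triplicate, such as unlabelled, +25, +55 and +110‰, with every harvest divided among them. Two extremes cannot reliably separate drift from scatter, and dividing harvests stops batch differences from imitating drift.

3. Build the isotope mass balances. Represent exchange as dδnitrite/dt = k(δwater + εeq − δnitrite), with k equal to the measured abiotic rate plus a fitted biological rate. Hold the equilibrium offset εeq at its abiotic value, about 12‰ at 30°C. Give new nitrate a δ¹⁸O of about ⅔δnitrite + ⅓δwater − E, reflecting its two oxygen sources. Here E = ⅔εoxidation + ⅓εwater, εwater describes water oxygen incorporation, and positive effects are normal.

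4. Fit one bottle at a time, and plot all parameters, including E, against water δ¹⁸O. Never skip this step. A true isotope effect cannot depend on the label, so any trend forbids pooling. A single combined fit would bury that warning, however closely it followed the data.

5. Where estimates trend, impose a series of common k values and refit. This tests whether the exchange rate alone explains the problem. Inspect each effect, since one may flatten while another keeps drifting.

6. Permit both signs and overlay posteriors on priors. An effect forced negative cannot demonstrate inverse fractionation, and an unchanged distribution has learned little from the data.

7. Run the cruise model with the near-natural estimates, treating them as provisional because they too may be biased. Take exchange information mainly from strongly labelled bottles, and reassess its rate for the much sparser cells at sea.

8. Rerun across the full range of estimates and report the resulting spread as model uncertainty. Readers need to see which conclusions survive it.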